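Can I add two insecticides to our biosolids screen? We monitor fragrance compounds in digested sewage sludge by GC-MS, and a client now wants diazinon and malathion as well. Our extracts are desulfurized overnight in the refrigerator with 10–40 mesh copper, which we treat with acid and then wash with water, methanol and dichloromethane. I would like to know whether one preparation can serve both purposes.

It probably can, so try your existing preparation first. Both insecticides have a reputation for breaking down on copper, but that reputation comes from fine powder. With coarse, washed granules kept cold, expect to lose only about 10–15% from solvent. Setting up a separate tetrabutylammonium sulfite cleanup would add labor without being milder overall. Performance in sludge is not established, so spike a real extract and compare treated and untreated portions, subtracting native amounts. If recovery is well under 80%, look at particle size, leftover acid and copper dose before changing reagents.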